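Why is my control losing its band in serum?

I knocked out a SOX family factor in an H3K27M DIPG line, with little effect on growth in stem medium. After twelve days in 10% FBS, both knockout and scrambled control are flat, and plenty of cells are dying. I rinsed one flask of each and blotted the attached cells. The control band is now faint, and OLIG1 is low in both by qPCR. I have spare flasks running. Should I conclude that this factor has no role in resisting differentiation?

Data like these arise because serum initially drives both genotypes onto the plastic, where controls can silence the factor themselves. You sampled the control cells most likely to resemble a knockout, before any resistant minority could grow out.

Keep the spare flasks until at least weeks four to five. After two to three weeks of dying, controls may produce fresh floating spheres while knockouts produce few or none.

Stop rinsing away floaters. A sensible, though unoptimized, routine is to exchange half the medium twice weekly, spin down what you remove and return the pellet. Avoid splitting. Photograph weekly, then count spheres in ten random fields. For a T25, the total is the field average × 25 ÷ field area in cm². Run three independent experiments, each starting with a million previously serum-free cells per flask.

At week ten, repeat your blot and qPCR on spheres and attached cells as separate samples, adding FN1.

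This behavior is documented in only a few lines. If your controls stay sphereless for months, the assay cannot tell you either way.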